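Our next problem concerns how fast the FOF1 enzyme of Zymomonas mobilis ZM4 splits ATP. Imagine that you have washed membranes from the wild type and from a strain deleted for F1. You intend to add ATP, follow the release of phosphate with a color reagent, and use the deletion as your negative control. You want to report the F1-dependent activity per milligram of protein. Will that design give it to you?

Yes, it will. Some of you may hesitate, because this mutant is a doubtful blank when we measure ATP formation in starved, intact ZM4. Its ATP stays flat after acid, but it also shows just a weak fold rise with glucose, which needs no synthase. In that experiment we pulse every strain with glucose in parallel and, by default, subtract no deletion.

Now look at what is in today's tube. The membranes have been washed, so glycolysis is gone. You supply the ATP yourself and watch it being broken down. Nothing depends on whether a starved cell can make its own, and a glucose pulse would have nothing to act on. In these membranes, deleting F1 nearly abolishes hydrolysis, which makes it a suitable negative control.

So proceed in the standard way. First, measure protein in the two preparations, which should have been washed alike, and put equal amounts into the same magnesium-containing assay buffer at the same temperature. Second, set up a tube without membranes to account for phosphate that comes from the ATP solution itself. Third, start every tube with the same concentration of ATP. Fourth, stop samples at several times, develop the color, and convert absorbance to phosphate with a standard curve. Fifth, take the slope over the linear part of each time course, correct it for the membrane-free tube, and divide by the milligrams of protein. Finally, subtract the deletion's specific activity from the wild type's, and repeat with independent preparations to see how much the answer varies.

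Name the result for what you measured, because splitting ATP does not demonstrate making it. Keep the F1 deletion as your control, and enter the difference in your table as F1-dependent ATP hydrolysis, in micromoles of phosphate per minute per milligram.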